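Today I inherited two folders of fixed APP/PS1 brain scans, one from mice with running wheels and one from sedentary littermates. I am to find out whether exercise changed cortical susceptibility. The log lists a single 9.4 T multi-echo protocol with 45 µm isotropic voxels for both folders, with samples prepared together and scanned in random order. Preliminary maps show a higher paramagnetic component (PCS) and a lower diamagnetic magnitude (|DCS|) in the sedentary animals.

Higher PCS with lower |DCS| would worry me if the sedentary brains had coarser voxels, since DECOMPOSE-QSM can shift that way through resolution alone. The log says 45 µm for both folders. The groups are already matched, and I can analyze them as acquired.

I will denoise the complex data, keep the same early echoes, and apply identical unwrapping, background removal, per-echo inversion and decomposition. Working blind to housing, I will draw equivalent cortical regions and remove vessels and artifacts. Each mouse then contributes one value each for net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS). I will estimate the group differences with confidence intervals, allowing for litter and cage.

For plaque loading, I will segment on DCS, spot-check by hand, and divide plaque volume by cortical volume. Small plaques will be missed in both groups, so I will state the voxel size with the results.

If the difference holds up, I can report an effect of exercise on cortical susceptibility. Ferritin and amyloid stains will help me work out which tissue changes underlie it.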